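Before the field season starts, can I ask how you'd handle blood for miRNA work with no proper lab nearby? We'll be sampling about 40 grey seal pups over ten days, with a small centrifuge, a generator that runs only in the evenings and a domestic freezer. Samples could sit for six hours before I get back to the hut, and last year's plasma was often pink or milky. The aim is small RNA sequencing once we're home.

I'd separate the plasma at the colony if you possibly can, running the centrifuge from a portable battery pack charged each evening. Haemolysis is your main threat, because red cell miRNAs can swamp the plasma signal. The milkiness is almost certainly fat from suckling and matters less.

- Collect about 4 to 6 mL from the extradural vein into EDTA, using an 18 or 20 gauge needle and gentle suction. Fill the tube and invert gently. Avoid heparin, which inhibits library enzymes.

- Spin within an hour or two at about 1,500 to 2,000 g for ten minutes. Draw plasma from beneath any fat, staying well above the buffy coat. Spin again, ideally at 3,000 g or more for 15 minutes, to remove platelets before freezing.

- Keep the plasma chilled until evening, then mix 200 µL aliquots with your extraction kit's lysis reagent, for example 1 mL of QIAzol, which needs gloves, eye protection and ventilation. Lysate tolerates an unreliable freezer much better than plasma. Make two or three per pup.

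- Pack the freezer with pre-frozen water bottles, keep it shut by day and add a temperature logger. If you can borrow a charged dry shipper that holds for the whole trip, freeze plain plasma in that instead, which also solves transport.

If you can't spin on site, keep tubes upright and cool, never touching ice packs, and make the delay as consistent as possible. Cell-free RNA preservative tubes are an alternative, but trial them on seal blood first. If cellular miRNA would answer your question, PAXgene Blood RNA tubes are easiest of all, though red cell miRNAs will dominate.

Record time to spin, plasma colour and whether each pup is suckling or weaned. Fat distorts the usual 414 nm haemolysis reading, so screen at home by qPCR for miR-451a relative to miR-23a, looking for outliers because human cutoffs may not transfer.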